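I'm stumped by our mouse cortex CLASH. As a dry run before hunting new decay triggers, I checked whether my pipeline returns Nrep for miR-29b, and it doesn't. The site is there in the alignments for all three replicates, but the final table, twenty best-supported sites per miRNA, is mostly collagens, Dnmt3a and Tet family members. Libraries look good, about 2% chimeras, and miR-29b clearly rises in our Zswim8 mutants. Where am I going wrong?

Your ranking is almost certainly the problem. Keeping the twenty best-supported sites selects abundant, ordinary targets, and collagens, Dnmt3a and the Tets are classic miR-29 targets, so the experiment has worked. A trigger needn't yield many chimeras, because counts reflect expression, binding and ligation efficiency, whereas decay usually depends on extensive 3' pairing.

To confirm this, remove the cutoff and look for Nrep in the full table. If it is there, you only need to re-rank. If it is absent, follow its read IDs through each step. Check whether reads ambiguous between miR-29 family members or the two miR-29b loci are discarded, and whether an annotation or minimum-count filter removes the site.

For the trigger search, use read support only as evidence of binding, such as presence in two of three replicates. Extend each target fragment by about 25 nucleotides on either side, since chimeras can truncate the site, and predict the duplex with RNAhybrid or RNAduplex. Require a perfect seed match, at most seven consecutive mismatches after it, and six or more consecutive pairs within the miRNA's last 13 nucleotides. Keep sites in UTRs or noncoding RNAs with positive phyloP scores for both paired segments. Rank on the binding energy of the miRNA's 3' region alone, most negative first. Keep family members apart wherever the reads allow, because their 3' differences determine which one is degraded.

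If you have CLASH from the Zswim8 mutants, look for enrichment over wild type, expressing each site as a fraction of that miRNA's chimeras so that the rise in miRNA doesn't inflate everything. Tailed or trimmed miRNA within chimeras is also useful supporting evidence, so make sure your aligner tolerates it.

Nrep should then sit near the top. This ranking may not work everywhere, so before hunting among the other miRNAs that rise in your mutants, freeze the settings and check that they also recover Cyrano (Oip5os1) for miR-7. That guards against tuning to one example and confirms that you are retaining noncoding RNAs. The filters are modelled on such triggers, though, and will miss unconserved or weakly paired ones. Test about three candidates per miRNA by knockdown and then site deletion, and relax the filters if none holds up.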